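Reading hastily, I would say that the microglia with the most cytosolic cytochrome c have the leakiest mitochondria. But after amyloid beta treatment, these brain immune cells probably export the leaked protein in vesicles, some lines faster than others, so the worse-damaged line can look healthier.

My reading on autophagy, the cell's recycling process, has a similar twist. Autophagy both makes and consumes its marker, LC3, so in already busy cells a drug that stimulates it can lower the signal. Both assays take what remains as a measure of what was supplied. Now for the protocol on my desk.

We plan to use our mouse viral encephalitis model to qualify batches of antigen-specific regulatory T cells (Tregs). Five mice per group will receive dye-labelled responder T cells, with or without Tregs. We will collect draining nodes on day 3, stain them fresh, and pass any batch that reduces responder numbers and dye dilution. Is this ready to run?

This also judges production from a single look at a place with an exit. If treatment changes the rate of leaving, the contents can move opposite to production. The node is my cytosol, division supplies it, and emigration empties it as vesicles or recycling do.

In my case, though, removal seems to slow. Divided responders leave control nodes, whereas Tregs appear to hold them back. A good batch can therefore give more responders and greater dye dilution on day 3, and I would throw it away.

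So the protocol needs changing. I will run a responder-only pilot to find the window from early division through splenic arrival to falling node counts, then harvest on consecutive days, provisionally 3, 4 and 5, with five mice per group each day. I will take absolute counts and dye profiles from draining node, spleen and brain, excluding transferred Tregs. A batch will pass if the series shows less dilution and lower counts across sites, without extra apoptosis.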